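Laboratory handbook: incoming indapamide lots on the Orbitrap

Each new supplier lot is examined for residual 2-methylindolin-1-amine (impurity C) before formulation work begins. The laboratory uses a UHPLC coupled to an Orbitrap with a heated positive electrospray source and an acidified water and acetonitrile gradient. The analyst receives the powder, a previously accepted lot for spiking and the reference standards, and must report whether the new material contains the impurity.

1. Put m/z 147.0917 at the top of the target list, with 149.1073 as secondary evidence. Impurity C is easily oxidised and may reach the analyser predominantly as [M+H−2H]⁺, 2.01565 Da below [M+H]⁺. A list holding only the protonated molecule can therefore make an impure lot look clean.

2. Acquire both masses and give each its own extraction window, initially ±0.003 Da. Adjust this to the measured mass error. Separate traces let you compare peak shapes.

3. Verify the choice with freshly dissolved standard in full scan, keeping fragmentation minimal. Adopt the ion whose signal-to-noise ratio is reproducibly highest in the spiked accepted lot. The default has little evidence behind it and its benefit is unquantified, so this check takes precedence. Never dismiss a peak near the detection limit merely because the minor ion is absent.

4. Require agreement with the standard's retention time, and inject 2-methylindol-1-amine as well when available. Once protonated, this degradant has the very same elemental composition as the 147.0917 ion, and even the highest Orbitrap resolution cannot distinguish them. Superimposable 147 and 149 profiles suggest oxidation downstream of the column. A resolved peak suggests a second compound.

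5. Compare the response and ion ratio at several levels, in solvent and matrix, and early and late in the sequence. Variable oxidation could otherwise be mistaken for a difference between lots.

6. When a lot seems degraded but shows no amine, search 145.0760 ([M+H−4H]⁺) for more highly oxidised products. Add a negative-mode run for 4-chloro-3-sulfamoylbenzoic acid at 233.9633, and weigh the findings against any shortfall in parent drug. Amine released by hydrolysis may already have reacted further.

7. Keep ordinary [M+H]⁺ detection for indapamide, whose amino group is acylated, and for amines that resist oxidation. For an unfamiliar N-aminoindoline, evaluate both candidates without preference, because its behaviour may differ.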